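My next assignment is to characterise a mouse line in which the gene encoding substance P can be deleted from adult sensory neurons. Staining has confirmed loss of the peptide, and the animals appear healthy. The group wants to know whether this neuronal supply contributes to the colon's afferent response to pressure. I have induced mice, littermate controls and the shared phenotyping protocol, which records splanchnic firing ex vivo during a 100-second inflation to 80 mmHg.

Matching curves from the shared protocol could lead me to conclude, wrongly, that neuronal substance P contributes nothing. Even normal colons show no detectable substance P component during such a quick inflation. It emerges under sustained, high pressure, where it accounts for around a third of the response.

I will therefore fill at 1 mL/h, with atropine and nifedipine present at 10 µM each. Two stable reference ramps to 40 mmHg will precede one to 120 mmHg, piloted to take about 10 minutes. I will compare genotypes by the curves and areas of 100 × (firing − resting firing) / (second reference ramp's peak increase). Because the deletion is already present during the references, I must also check that raw reference firing and compliance are similar between genotypes.

This approach rests on limited drug evidence and exceeds natural pressures. To check it, I will give some control colons 10 µM aprepitant after their references and others vehicle. Only if NK1 blockade reduces firing will an absent genotype difference be informative.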